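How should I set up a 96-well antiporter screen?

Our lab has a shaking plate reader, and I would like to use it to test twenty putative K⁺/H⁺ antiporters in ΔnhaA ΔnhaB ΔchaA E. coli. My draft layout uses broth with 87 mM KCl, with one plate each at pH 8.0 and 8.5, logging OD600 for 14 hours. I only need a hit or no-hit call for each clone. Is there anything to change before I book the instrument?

Best answer: Change the medium to pH 8.0 with no added KCl, and book a full 24 hours.

Both of your plates could mislead you. Extra potassium protects the host against alkali, so at pH 8.0 even vector wells will turn cloudy. At pH 8.5 those should stay clear, but so may some real hits. Without the supplement, the host fails at pH 8.0, while an antiporter can rescue it using the potassium already in the broth.

Make the medium with 10 g tryptone, 5 g yeast extract and 23.8 g HEPES free acid per litre, brought to pH 8.0 with Tris base. Make a pH 7.0 version too. Keep KCl, NaCl, KOH and NaOH out of both.

Give every plate wells for the empty vector, a proven K⁺/H⁺ antiporter and a Na⁺(Li⁺)-only antiporter, which flags rescue by contaminating sodium. Grow starters in the neutral medium to OD600 1.0, then seed both media at 1%, or 2 µL in 200 µL. Limit evaporation, shake at 37 °C and make your calls at 24 hours. At 14 hours, a hit might barely have left lag phase.

A plate counts only when everything grows at pH 7.0 and the positive is the only control growing at pH 8.0. If it fails, try small pH increments between 7.5 and 8.5 and keep the gentliest that splits the controls. Trace cations differ among broth lots, and this recipe has a thin track record, so run a control plate first.

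Afterwards, rerun the misses beside the vector with 87 mM KCl, in case they have low potassium affinity. Growth in about 0.9 M KCl at pH 7.0 adds support for a hit, though slightly more or less salt can erase the distinction. For confirmation, measure acridine orange dequenching in everted vesicles with sodium-free KCl.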